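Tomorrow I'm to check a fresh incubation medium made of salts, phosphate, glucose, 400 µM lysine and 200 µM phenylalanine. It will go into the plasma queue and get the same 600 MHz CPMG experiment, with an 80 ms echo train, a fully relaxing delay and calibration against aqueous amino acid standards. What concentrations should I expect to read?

Quantifying through a relaxation filter makes me think of hidden signal. When small molecules shuttle on and off something large, their peaks shrink and broaden together. The plasma in that queue could show only half its lysine, and would need a factor of about 1 + 0.567 × the excess width in Hz, after allowing for protein-free width and shimming.

All of that requires a macromolecule, and this recipe has none. The amino acids will tumble as freely as those in the standards, so their slight decay during the echoes will cancel in the calibration. I expect about 400 µM lysine and 200 µM phenylalanine, and I'll report them directly from the integrals.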